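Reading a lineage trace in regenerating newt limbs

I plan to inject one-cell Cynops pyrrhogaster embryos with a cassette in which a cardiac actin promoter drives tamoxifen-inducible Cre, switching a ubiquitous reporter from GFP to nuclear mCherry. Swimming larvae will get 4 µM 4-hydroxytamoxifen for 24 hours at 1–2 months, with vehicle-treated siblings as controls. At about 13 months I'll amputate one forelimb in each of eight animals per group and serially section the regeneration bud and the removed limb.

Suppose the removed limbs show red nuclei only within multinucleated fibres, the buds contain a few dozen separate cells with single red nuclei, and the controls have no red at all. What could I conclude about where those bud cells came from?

Let's follow the red label from its source. Tamoxifen lets Cre permanently switch the reporter wherever the promoter is active during the larval pulse. Red-free controls argue against leaky switching, including after injury, and the drug should be long gone a year later. Injected animals will be mosaic, so some fibres stay unlabelled, which loses signal without creating false positives.

Could the switch also land in satellite cells? Cardiac actin can be expressed in myogenic cells before fusion, so we should consider it. Those that subsequently fused would simply become part of labelled fibres. To mislead us, some must remain single cells for a year, and the ubiquitous reporter would keep them red. Enough to supply dozens of bud cells in animal after animal should show up in serial sections of the removed limbs, yet we see none. Those limbs sample tissue just beyond the cut, but a labelled population confined to the stump is implausible. Because satellite cells hug fibres, Pax7 staining with a membrane marker would secure our scoring.

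Next we follow the protein. Within a fibre, mCherry can enter neighbouring nuclei that never recombined, but these are still fibre nuclei. After amputation, macrophages could swallow red debris, although that would give cytoplasmic specks rather than an intact red nucleus matching the DNA stain. Finally, sectioning could make a fibre tip look like a separate cell, which we can exclude in the adjacent sections.

We can therefore conclude that the red bud cells most likely came from multinucleated muscle fibres that gave rise to mononucleate cells, as expected from dedifferentiation. Their number reflects labelling efficiency and any later division, so it doesn't measure muscle's total contribution. Nor does it exclude a contribution from unlabelled satellite cells, or show what the red cells will become.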